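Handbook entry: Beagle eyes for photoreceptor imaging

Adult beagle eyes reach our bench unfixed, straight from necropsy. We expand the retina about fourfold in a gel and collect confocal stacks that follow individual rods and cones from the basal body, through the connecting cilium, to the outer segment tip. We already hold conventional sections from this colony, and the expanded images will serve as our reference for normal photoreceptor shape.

1. Remove the cornea, lens and vitreous so that fixative reaches the retina.
2. Immerse the eyecup in 4% paraformaldehyde (PFA) for 3 hours, then 2% PFA for 24 hours. The 15 minutes used for mice leaves canine outer segments broken and swollen, probably through poor membrane stabilization.
3. Process with the full 90-minute SDS denaturation at 95°C. With this step, expect normal expansion and ciliary protein localization despite the longer fixation.
4. Compare rhodopsin and cone arrestin staining with an unexpanded section, because tubulin can look normal in damaged cells.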